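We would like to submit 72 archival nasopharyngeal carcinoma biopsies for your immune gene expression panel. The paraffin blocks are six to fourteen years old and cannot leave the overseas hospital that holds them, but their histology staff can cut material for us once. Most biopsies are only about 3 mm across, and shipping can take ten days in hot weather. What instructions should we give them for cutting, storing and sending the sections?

Ask for freshly cut, unstained sections, prepared just before dispatch and shipped dry and cool. Blocks this old often work on an FFPE-compatible panel, but tissue quantity will be limiting, so request enough for two extractions. I would send these instructions:

- Choose the block with the most tumor, avoiding decalcified material, and have the pathologist confirm how much can be spared.
- Wear gloves, clean the microtome and forceps with RNase decontaminant followed by ethanol, and use a fresh blade area for each block.
- Discard the first two or three thin sections, since the exposed face is oxidized, but otherwise trim minimally.
- Cut one 4 µm section for H&E, then ten to twelve 10 µm curls, divided between two RNase-free 1.5 mL screw-cap tubes. Finish with another H&E to confirm that tumor persists. If tissue is short, fill one tube first.
- Label tubes with solvent-resistant coded IDs, and list block year, fixative and section count.
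- Seal tubes in bags with desiccant, store at 4 °C, and dispatch within a week.
- Use an insulated 2 to 8 °C shipper rated for the journey, with a temperature logger. Ordinary gel packs last only a couple of days. Dry ice also works if the courier replenishes it.

If biopsies contain much normal lymphoid tissue, which is common in the nasopharynx and can dominate an immune profile, request the sections on uncoated slides so we can macrodissect them. These should be floated on fresh nuclease-free water, thoroughly air-dried, and boxed with desiccant, without baking or coverslips. If cooling is impossible, desiccated sections in sealed foil bags are a reasonable fallback, with some risk of further degradation.

Arrange permits and customs paperwork before cutting, and send the backup tubes separately so one lost parcel cannot end the study. Since they can cut only once, also request three or four 4 µm sections on charged slides for EBER or immunostaining.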